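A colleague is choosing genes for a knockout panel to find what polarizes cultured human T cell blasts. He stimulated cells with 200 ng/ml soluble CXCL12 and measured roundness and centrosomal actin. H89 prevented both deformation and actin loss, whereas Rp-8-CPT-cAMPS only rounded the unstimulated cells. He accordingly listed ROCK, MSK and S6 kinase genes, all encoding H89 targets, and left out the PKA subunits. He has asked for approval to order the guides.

A panel ordered today could omit the very kinase he is looking for, and no later analysis would recover it. Excluding PKA assumes that the Rp compound kept working after CXCL12 arrived, but his data suggest activity only at rest.

Unlike H89, which occupies the ATP site, this antagonist competes with cAMP. The concentration needed scales approximately as IC50 = Ki × (1 + [cAMP]/Ka), Ki being the inhibition constant and Ka the cAMP concentration for half-maximal activation. Gi signaling offers no reassurance, because CXCL12 drives a rapid, partly calcium-dependent cAMP increase in CEM T cells.

My main request is that he repeat the assay with less chemokine, including 50 ng/ml, while holding antagonist pretreatment at 200 µM for 30 minutes. A three- to fourfold drop can uncover inhibition, as long as vehicle cells retain a clear response. If the screen will use coated ligand, that format needs titrating too.

He should express both readouts as changes from unstimulated cells given the same drug, since PKA inhibition itself rounds cells. Roundness should be taken at about five minutes as 4 × area/(π × major axis²).

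He should then collect cAMP and PKA biosensor images ten seconds apart after soluble CXCL12, adding a BAPTA-AM arm (20 µM, 30 minutes) to assess calcium's role. Forskolin would be a misleading shortcut, as sustained high cAMP rounds T cells.

Finally, he should test the original dose after an hour with 20 µM cell-permeant Ht31 or inactive control peptide. Ht31 releases type II PKA from anchoring proteins regardless of cAMP.

PKA belongs at the top of the panel if it activates before the response, the antagonist succeeds at reduced stimulus, and Ht31 agrees. His report should give both doses. Meanwhile, its status is unresolved.

Support for competition is indirect and comes chiefly from one cell line, and H89 could have several effects at once. He should therefore check for PKA escape at 200 ng/ml in his blasts. If they respond while the sensor confirms suppression, I would approve his present list.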